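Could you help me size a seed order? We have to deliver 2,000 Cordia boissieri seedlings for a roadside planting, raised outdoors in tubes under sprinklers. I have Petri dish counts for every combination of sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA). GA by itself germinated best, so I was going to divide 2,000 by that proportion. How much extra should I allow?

First get a proportion measured in your tubes, because the dish figure could leave you several times short. In draining soil, GA alone may do no better than untreated seed, while a combination that lost in dishes succeeds. Irrigation may leach GA before it crosses the intact stone, although that explanation is untested.

1. Sow about 70 seeds each of untreated, acid, GA, IBA, acid plus GA, and all three, using your normal soil and sprinklers.
2. For the full combination, use 95% sulfuric acid for 120 minutes, with acid protection, then neutralize, wash and dry. Soak in 100 mg/L GA for 24 hours, drain, dry, and dust with 3% IBA powder.
3. Count live seedlings for at least two months, and compare treatments with a binomial model.
4. Order 2,000 / (p × s) seeds, where p is the best treatment's live seedlings per seed sown and s is your usual survival from then to delivery. Use the lower confidence limit of p for your margin.

If sowing cannot wait, use the full combination. Its support comes from one site, so keep small comparison groups.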